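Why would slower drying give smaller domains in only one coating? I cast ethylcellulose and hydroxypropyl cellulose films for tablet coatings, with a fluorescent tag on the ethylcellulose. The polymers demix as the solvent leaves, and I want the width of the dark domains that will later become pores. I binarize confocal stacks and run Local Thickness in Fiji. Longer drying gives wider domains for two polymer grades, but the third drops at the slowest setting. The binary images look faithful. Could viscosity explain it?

Before invoking viscosity, see whether those dark domains contain little beads of ethylcellulose. Growing domains can capture some of the surrounding phase, sometimes in only one composition. Your binary image records the beads faithfully, and Local Thickness then has to squeeze its spheres between bead and wall. Geometrically, a 2 µm bead centred in a 20 µm spherical domain leaves room for a sphere only (20 − 2)/2 = 9 µm wide.

If you find beads, run 3D connected-component labelling on the bright phase. Duplicate the mask and turn fully enclosed islands dark, checking anything at the image border yourself. Don't use 2D Fill Holes, which also removes genuine bridges cut in cross-section. Rerun all three grades identically, keeping the untouched masks for phase fractions.

The reasoning is geometric and may be untested for your films, so draw some wall-to-wall lines by hand in films with and without beads. Where beads merge with walls, report those manual widths and flag them. Only pursue viscosity if the drop survives.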